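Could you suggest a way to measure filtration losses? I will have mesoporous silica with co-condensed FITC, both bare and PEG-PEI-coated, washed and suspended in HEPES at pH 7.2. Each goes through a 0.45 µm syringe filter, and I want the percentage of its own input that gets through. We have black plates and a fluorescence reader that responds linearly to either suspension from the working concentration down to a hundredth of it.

One of your samples has had a treatment that can affect its label, and that can make equal amounts look unequal. Gut organoids from microbe-colonized animals, for instance, can look poor at pumping out a dye, possibly because they activate it faster. In your system, PEG-PEI can cut brightness some 5- to 20-fold despite its positive charge, so coated particles read against bare ones would seem scarce.

That error requires a comparison across formulations, however, and you are dividing each filtrate by its own input. The dimming appears above and below the line and cancels, and your reader has sensitivity to spare.

Plain fluorescence will do. Read each suspension before and after filtering at the same gain, subtract the buffer blank from both, and report 100 times filtrate over input.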